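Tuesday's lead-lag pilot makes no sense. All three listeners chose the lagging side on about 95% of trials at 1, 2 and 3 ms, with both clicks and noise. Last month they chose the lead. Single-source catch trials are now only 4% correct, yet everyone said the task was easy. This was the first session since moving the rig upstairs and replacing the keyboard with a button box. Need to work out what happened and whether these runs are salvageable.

Left and right are almost certainly reversed somewhere, and the runs are probably salvageable. Guessing would give 50% on the catch trials, so 4% means the listeners heard the sides clearly. Flipped, that becomes 96% correct and about 95% lead responses, in line with last month.

Before unplugging anything, I should photograph the wiring and save the script and settings. Then there are three candidates to check, likeliest first.

- The button box may be mapped backwards or facing the wrong way. I'll place it as it was on Tuesday, press each button and read the response saved in the data file. If left is logged as right, the mapping or orientation needs correcting.
- The audio channels may have been swapped in the move, or the headphones put on backwards. I'll play a left-only sound through the experiment script and see which side delivers it, then trace the cables if it's wrong.
- The scoring may have changed when the box was added. If buttons and audio both pass, I'll score ten trials by hand, compare the script with last month's and run the old data through the current analysis.

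All three are worth checking even if the first turns up a fault, since correcting the reversal in two places would bring it back.

If it's the buttons, I can flip every Tuesday response in the analysis, leaving the raw files untouched and recording why. A scoring error only needs reanalysis. If it's the audio, I'll relabel the stimulus sides, after checking whether ear-specific calibration went to the wrong earphones. A resulting imbalance of more than about 1 dB would be a reason to rerun. If I can't locate the reversal, I'll treat the flipped data as provisional and repeat the session, which is cheap with three listeners.

From now on, each session starts with ten single-source trials, and the script stops if fewer than nine are correct.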